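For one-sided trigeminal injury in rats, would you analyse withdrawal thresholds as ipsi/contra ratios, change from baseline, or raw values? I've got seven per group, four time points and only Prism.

I'd analyse raw thresholds, log transformed because filament forces rise roughly geometrically. Ratios can hide contralateral changes, while change scores carry baseline noise into every point. In chin testing during feeding, for example, the uninjured side's threshold can rise after surgery, so the ratio mimics hypersensitivity.

In Prism, use a Grouped table with time as rows, groups as columns and one subcolumn per rat. Run a two-way repeated measures ANOVA on the ipsilateral values with the Geisser-Greenhouse correction, or the mixed-effects option if any are missing. Look at the group by time interaction, then compare groups at each postoperative time with Sidak's correction. Analyse the contralateral side separately, against its own baseline and shams, and plot individual rats.

Change from baseline is a useful secondary view if starting values vary widely, as are ratios if the contralateral side stays flat. If many readings hit the cutoff, compare each rat's postoperative average by Mann-Whitney instead.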